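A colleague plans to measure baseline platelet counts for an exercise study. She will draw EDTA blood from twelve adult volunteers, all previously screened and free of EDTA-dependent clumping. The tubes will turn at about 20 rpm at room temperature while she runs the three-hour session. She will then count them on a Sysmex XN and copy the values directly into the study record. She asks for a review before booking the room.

Parking blood on a rotator until the analyzer is free is common practice, and its weakness is that platelets clump in moving citrate or magnesium sulfate tubes. Three hours takes roughly 30% off those counts and can make a healthy volunteer look abnormal. What decides this review is that she is using EDTA, in people whose platelets tolerate it. The same rotation shifts such counts by just a percent or two, too little to matter for her baselines. I would approve the plan as written and have her record the values without adjustment.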